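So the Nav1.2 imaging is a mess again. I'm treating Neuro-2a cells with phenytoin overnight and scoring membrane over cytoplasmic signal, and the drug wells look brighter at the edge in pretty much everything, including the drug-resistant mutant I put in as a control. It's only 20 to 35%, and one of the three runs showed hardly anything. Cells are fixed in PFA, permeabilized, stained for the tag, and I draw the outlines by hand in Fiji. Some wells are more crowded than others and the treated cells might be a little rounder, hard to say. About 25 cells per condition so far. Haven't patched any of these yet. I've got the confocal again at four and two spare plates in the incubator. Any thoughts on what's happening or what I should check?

My best bet is a shape and outlining artifact. Rounder or crowded cells have brighter edges, which could easily give 20 to 35% in every construct, and permeabilized staining can't separate surface channel from channel just underneath. A real effect is still possible, since a mutant resistant to block may still bind phenytoin.

Before four, blind your existing images and plot the ratio against roundness and crowding. If treated and vehicle cells of similar shape overlap, that's probably your answer. Check the raw intensities too, as dimmer cytoplasm also raises the ratio.

If the spare plates are already treated, use one today. Label live cells with fluorescent WGA for about 10 minutes on ice, then fix, and use that channel to define a fixed-width membrane band. If your tag is extracellular, stain before permeabilizing, which is the better test. Image isolated cells at mid-height with identical settings. If the plates are untreated, dose tonight with matched vehicle and use today's slot to sort out the labeling.

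Keep the second plate for patching or surface biotinylation, washing phenytoin out thoroughly before measuring current density. Next time, seed evenly, include an unrelated membrane protein, and treat each run as one replicate. If that protein brightens too, the effect is nonspecific. I wouldn't score more cells the current way.

If the rise survives these checks and your control is F1764A, try Y1771A alongside it. In Nav1.5, mexiletine's overnight boost in current appears to need the equivalent tyrosine, even though the phenylalanine dominates acute block. That may not carry over to phenytoin and Nav1.2.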